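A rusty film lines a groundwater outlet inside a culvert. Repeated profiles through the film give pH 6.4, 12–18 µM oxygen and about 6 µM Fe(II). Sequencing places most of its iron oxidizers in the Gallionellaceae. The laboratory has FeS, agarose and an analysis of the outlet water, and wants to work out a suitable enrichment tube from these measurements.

The familiar starting point is a semisolid overlay on an FeS plug, and here it is the right one. Fe(II) diffuses upward, oxygen diffuses downward, and cells grow where the two meet, held in place by the gel. That band typically sees 10–30 µM oxygen and several micromolar Fe(II).

A tube favors organisms suited to the spot where cells gather. Mats living at 60–150 µM oxygen with plentiful iron are therefore better served by liquid, with an FeS-free shelf to keep sinking cells off the anoxic plug. This film lives at 12–18 µM oxygen with little iron, so the ordinary band already resembles home and no shelf is needed.

Set a flat plug of FeS and agarose, cover it with semisolid medium matched to the outlet's ions and pH, and leave air above. Inoculate diluted film down through the gel and incubate in darkness at site temperature, alongside uninoculated controls. Sample the bands, check enrichment by qPCR, and purify by serial dilution. Test for heterotrophs, which agarose may support.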